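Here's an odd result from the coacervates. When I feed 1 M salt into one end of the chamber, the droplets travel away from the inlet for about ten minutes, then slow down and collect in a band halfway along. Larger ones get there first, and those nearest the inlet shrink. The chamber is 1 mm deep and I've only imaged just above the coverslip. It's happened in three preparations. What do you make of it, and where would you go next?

My best bet is a density current. At 1 mm depth, 1 M salt slides along the floor, carrying droplets, with a return flow above. Larger ones settle into that current sooner, the band forms where it weakens, and high salt dissolves those near the inlet.

Add tracer beads and image near the floor, middle and ceiling. Opposite flows at top and bottom would support this. Put fluorescein in the feed to see roughly whether the band follows the salt front.

Then repeat in a 100 µm chamber, where buoyant flow is far slower, and run a salt-free feed to check for pumping effects. If droplets still move relative to nearby beads, diffusiophoresis or an interfacial tension gradient becomes the likelier explanation.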